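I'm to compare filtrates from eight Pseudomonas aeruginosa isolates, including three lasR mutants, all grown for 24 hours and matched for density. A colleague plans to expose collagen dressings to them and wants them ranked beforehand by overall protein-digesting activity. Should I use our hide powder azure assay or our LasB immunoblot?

A pooled readout with mutants in the set makes me hesitate, because output can hold steady while its source changes. Engineered bacteria can give a fine yield of supposed phosphoprotein while actually inserting ordinary amino acids. Similarly, hide can make lasR mutants look intact, possibly through other proteases, so judging their deficiency takes casein and elastin.

That error only arises, though, if I credit the signal to a particular route. My colleague wants bulk proteolysis, and any enzyme that digests the substrate belongs in the answer. A mutant that reads high deserves its high rank, whereas the blot would show just one protein's abundance. I'll run hide powder as usual, with a medium blank, and rank by dye released.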